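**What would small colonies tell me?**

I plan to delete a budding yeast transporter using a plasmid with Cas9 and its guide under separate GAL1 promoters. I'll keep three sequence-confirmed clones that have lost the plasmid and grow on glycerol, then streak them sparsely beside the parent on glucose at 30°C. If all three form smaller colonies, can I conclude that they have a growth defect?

**Best answer**

Most people would suspect petites, but those can't grow on glycerol.

You are also judging by size after introducing something costly. Cells that shed such a cost outgrow those that keep it, so size can report escape instead of the trait under study. That requires the cost to be present. On the original transformation plate it is: two GAL1 promoters can recombine, probably removing editing machinery, so large colonies tend to be unedited and small ones are the ones to pick.

Your comparison contains no plasmid, so nothing is slowed by nuclease or freed by recombination. Read size in the ordinary way. Measure well-separated colonies on the same day, and if all three clones lag, report a growth defect, with the deletion as its likely cause.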